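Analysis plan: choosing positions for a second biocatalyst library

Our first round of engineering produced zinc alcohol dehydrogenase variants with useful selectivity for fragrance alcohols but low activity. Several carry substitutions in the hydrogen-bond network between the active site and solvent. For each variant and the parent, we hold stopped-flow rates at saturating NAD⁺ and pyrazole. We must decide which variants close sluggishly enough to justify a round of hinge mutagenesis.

**Rationale.** The existing rates cannot support this decision alone. Pyrazole deprotonates and forms an adduct after binding, at a rate that no excess can raise. Network substitutions may slow that chemistry, making a sound hinge appear defective.

**Primary comparison.** Every protein will be tested with pyrazole, the non-adducting trap trifluoroethanol, and the anion caprate. A closing step that precedes capture must be common to all three.

**Acquisition.** Enzyme will be mixed against cofactor (A) plus trap (L), with both varied. Starting conditions will be 2 µM sites, 0.05–1 mM NAD⁺ and, for trifluoroethanol, 4–30 mM. We will excite tryptophan at 295 nm and collect at 320–340 nm.

**Rate analysis.** We will fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), discarding an undetermined K_ia term and using a hyperbola where trap concentration is irrelevant. Both k_lim and k_lim/K_A will be expressed relative to the parent for each trap.

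**Proton release.** Parallel shots will use 10 µM phenol red at 559 nm in barely buffered sodium sulfate under nitrogen. A slow rate peculiar to one trap that tracks acidification and increases with pH will be attributed to ternary-complex deprotonation.

**Closure estimates.** The fastest trap's progress curves will be fitted globally by numerical integration of binding, closure, capture and proton loss, with separate fluorescence factors for all enzyme species. Acceptable models must reproduce steady-state dissociation constants and allow similar closure constants across traps.

**Decision.** Variants with impaired fitted closure and losses across all traps will enter hinge mutagenesis. Those slowed only by trap chemistry will instead be examined for proton-transfer defects.

**Limits.** This approach has been tested little, and even the best trap may partly limit the rate. We will treat the constants as model-dependent and check a few hinge changes before building the library.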